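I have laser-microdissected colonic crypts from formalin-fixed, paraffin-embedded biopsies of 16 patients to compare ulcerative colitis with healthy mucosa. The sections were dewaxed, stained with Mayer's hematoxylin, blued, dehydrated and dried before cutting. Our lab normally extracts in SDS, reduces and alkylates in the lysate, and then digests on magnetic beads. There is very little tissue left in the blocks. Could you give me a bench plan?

Your normal order suits these samples. It becomes a problem with sections stained with both hematoxylin and eosin, where reducing and alkylating in the lysate can sacrifice most of the peptide yield and the proteins should be washed on beads first. Eosin is the suspected cause. Your crypts received only hematoxylin, and nuclear staining alone does not produce that loss.

1. Collect similar tissue areas from each patient and record them. Extract and de-crosslink in 2% SDS, 300 mM Tris, pH 8, with your established heating program, and clear the lysate.
2. Reduce in the lysate with 10 mM DTT at 50 °C for 45 minutes.
3. Let the tubes cool, add iodoacetamide to 20 mM, and keep them dark at 22 °C for 45 minutes.
4. Add 200 µg of SP3 beads per sample, followed by 2.5 volumes of acetonitrile, giving about 70%. Shake for 10 minutes.
5. Collect the beads on a magnet and remove the liquid. Rinse twice with 70% ethanol and once with acetonitrile.
6. Take the beads up in 80 µL of 50 mM ammonium bicarbonate. Add one part trypsin to 50 parts protein and leave overnight at 37 °C. Give an equal second dose for four hours.
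7. Remove lingering SDS by adding formic acid to 1% and then acetonitrile to 95%. Keep that sequence, because acidifying first improves recovery. Bind for 10 minutes, rinse with acetonitrile, and elute in 2% DMSO.
8. Quantify the peptides fluorometrically and inject equal amounts.

Spread colitis and control samples across preparation batches, and note the yield per dissected area so that any poor extraction stands out before you inject. You do not need to spend scarce biopsy tissue comparing reagent orders.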